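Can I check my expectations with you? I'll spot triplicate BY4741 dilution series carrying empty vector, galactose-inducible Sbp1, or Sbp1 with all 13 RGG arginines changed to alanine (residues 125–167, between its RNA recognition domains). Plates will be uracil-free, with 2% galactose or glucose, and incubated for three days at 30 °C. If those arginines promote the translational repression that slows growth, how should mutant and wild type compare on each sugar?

The path to a spot's density begins with the plasmid, which uracil-free medium keeps under selection on both sugars. Glucose represses the GAL promoter, so all three strains there contain essentially only their endogenous Sbp1. Galactose induces the extra protein. BY4741 grows more slowly on galactose, and cells coming from glucose lag first, but the empty vector shares both effects, and three days allows ample induction.

Once made, the mutant protein could misfold, aggregate or be degraded, any of which would relieve growth inhibition without revealing a specific role for the arginines. That would require losing much of a strongly overexpressed protein. Residues 125–167 form a glycine-rich, low-complexity linker that is expected to be disordered, and the RNA recognition domains on either side should fold independently. The substitutions therefore disturb no folded core, making gross misfolding unlikely. A routine immunoblot after induction would confirm comparable abundance.

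The protein then meets mRNA and translation factors such as eIF4G. Under the hypothesis, excess wild-type Sbp1 holds back translation, and the resulting growth deficit accumulates over many generations into smaller colonies. The mutant would do this less effectively. Endogenous Sbp1 remains in every strain as a common background. Alanine removes both positive charge and methylation sites, so the comparison tests the arginines as a whole, which is the question posed, without singling out methylation.

On glucose, mutant, wild type and empty vector should grow alike. On galactose, wild-type Sbp1 should give the weakest growth, most visibly in the dilute spots, and the mutant should grow better. It should approach the empty vector if the arginines account for most of the repression, or fall in between if the rest of the protein retains some activity.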